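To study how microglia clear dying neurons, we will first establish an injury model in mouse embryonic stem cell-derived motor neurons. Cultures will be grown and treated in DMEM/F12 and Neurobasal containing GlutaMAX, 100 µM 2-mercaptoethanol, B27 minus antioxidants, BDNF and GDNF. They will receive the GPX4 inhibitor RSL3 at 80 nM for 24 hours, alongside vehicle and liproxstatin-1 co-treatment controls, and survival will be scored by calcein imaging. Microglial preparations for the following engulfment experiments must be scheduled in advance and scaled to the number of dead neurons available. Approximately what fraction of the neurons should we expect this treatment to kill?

What has to happen for this dose to produce dead neurons? RSL3 must disable enough GPX4, and lipid peroxides must then outrun the remaining defenses. Sensitive cells can die at 80 nM, and removing the B27 antioxidants helps. My first instinct is therefore substantial death.

But is this medium really free of protection? It still contains 100 µM 2-mercaptoethanol. That thiol reacts with cystine and lets cells obtain cysteine without the usual cystine transporter. Does that matter when RSL3 acts downstream of glutathione? I think it can, although labs have reported mixed results on this. Extra glutathione supports whatever GPX4 escapes a low dose. Cysteine also feeds persulfides, which trap lipid radicals independently of GPX4. These neurons get that supply throughout growth and treatment, so 80 nM could fall below their threshold for death.

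Would the controls reveal this? No, because every arm contains the thiol. All three could look healthy, and the neurons would simply seem resistant.

Could anything else mislead me as much? BDNF and GDNF mainly restrain apoptosis, so they worry me less. A day is usually enough for RSL3 to act. Calcein is lost when membranes rupture, so it should register ferroptotic death.

My expectation is little killing, perhaps 0 to 20 percent above vehicle. I am moderately confident that the thiol will protect, and much less sure of the number. I would not book microglia against this treatment yet. First run a small RSL3 dose series, including 80 nM, with and without 2-mercaptoethanol. Withdraw it the day before treatment, and keep the vehicle and liproxstatin-1 arms in both media. Then scale the microglia to the measured number of dead neurons, most likely using the medium without the thiol.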